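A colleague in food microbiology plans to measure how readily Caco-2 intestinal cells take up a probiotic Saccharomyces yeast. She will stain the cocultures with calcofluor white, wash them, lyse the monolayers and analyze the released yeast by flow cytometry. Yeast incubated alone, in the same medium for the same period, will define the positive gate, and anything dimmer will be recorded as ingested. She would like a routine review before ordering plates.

The plan needs a direct check that dim yeast are inside. With Aspergillus fumigatus conidia on BEAS-2B airway cells in serum, most particles score as calcofluor-negative while external, and a control matched as carefully as hers still yields far too much apparent uptake. Whether yeast on Caco-2 cells behave that way is not established, so she should test her pairing before relying on it.

She should prepare parallel cocultures and stop them early, at around three hours. One set follows her flow protocol unchanged. Only the other receives yeast prelabeled with calcofluor, and it is fixed and stained with fluorescent wheat germ agglutinin to show host membranes. On BEAS-2B cells, 5 µg/mL for 30 minutes works. She should then collect confocal z-stacks through the whole monolayer and determine what percentage of cell-associated yeast lie fully within a cell boundary.

If external yeast stain dependably in coculture and the two results agree, she can keep her flow assay. If the dye-negative fraction is much larger, she should run the project on three-dimensional scoring.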